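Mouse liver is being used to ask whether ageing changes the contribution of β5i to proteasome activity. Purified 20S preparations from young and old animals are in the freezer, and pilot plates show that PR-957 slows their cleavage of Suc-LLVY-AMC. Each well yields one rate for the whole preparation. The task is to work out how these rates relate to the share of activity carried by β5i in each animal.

Set the dose using the single intermediate proteasome, β1–β2–β5i, because it is the β5i subtype that needs the most PR-957. The reason follows from how rates combine.

Define inhibition as I = 1 − treated rate/vehicle rate. Let f be the β5i share of untreated activity. If activities add,

I_sample = (1 − f) × I_standard + f × J,

where J is the activity-weighted mean inhibition of immunoproteasome, double intermediate (β1i–β2–β5i) and single intermediate. Rearranging gives

f = (I_sample − I_standard)/(J − I_standard).

Using the lowest dose that blocks immunoproteasome tacitly sets J to 1. Surviving single intermediates make the true J smaller, so f comes out too low and their activity is assigned to β5. A change in subtype mix could then look like a change in β5i share.

J is unknown, but it lies between the inhibition of the single intermediate and that of immunoproteasome. The procedure pushes those limits together.

1. Obtain all four subtypes, preferably from mouse. Purify the single intermediate from standard-proteasome cells strongly overexpressing β5i, confirming full β5 replacement by mass spectrometry or immunoblot.
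2. Titrate references and samples from about 10 nM to 10 µM at equal enzyme concentration and pre-incubation.
3. Pick a dose that completely blocks the single intermediate but spares standard proteasome. Otherwise, maximize the distance between their curves.
4. Replace J with immunoproteasome inhibition for the lower estimate, then with single intermediate inhibition for the upper estimate.
5. Lacking that intermediate, use the highest dose sparing standard proteasome and report only a lower bound. Continued decline between immunoproteasome blockade and the onset of standard inhibition suggests intermediates.
6. Test whether β5i immunodepletion reduces resistant activity. Until then, allow that it includes single intermediates.

The result describes peptide-cleaving activity, so it does not count particles, and protein substrates need separate validation. Support for the sensitivity difference is limited to engineered human cells, so let your mouse curves establish whether it applies.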